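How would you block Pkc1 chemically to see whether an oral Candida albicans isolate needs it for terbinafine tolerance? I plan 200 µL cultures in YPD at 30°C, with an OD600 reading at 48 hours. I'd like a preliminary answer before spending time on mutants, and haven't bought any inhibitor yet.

Best answer: Unlike a mutation, an inhibitor puts a second compound into the medium. If that compound dampens your drug's action, a real dependence can look like none.

With terbinafine, the one to beware of is cercosporamide, which you'd probably pick for its selectivity. It can miss the effect and reportedly protects hypersensitive mutants, perhaps by inactivation, though the cause is uncertain. You might abandon mutants that were well worth making.

Buy staurosporine. Find the highest dose that alone permits about 90% growth, using doublings from roughly 5 to 1,000 ng/mL; 37.5 ng/mL can be enough. Then see whether it lowers the terbinafine concentration needed for 80% inhibition. It hits many kinases, so a positive is your cue to make those mutants. Before believing a negative, confirm that it enhances micafungin and doesn't improve growth in inhibitory terbinafine. Repeat that interference check for any new drug, even another ergosterol synthesis inhibitor.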